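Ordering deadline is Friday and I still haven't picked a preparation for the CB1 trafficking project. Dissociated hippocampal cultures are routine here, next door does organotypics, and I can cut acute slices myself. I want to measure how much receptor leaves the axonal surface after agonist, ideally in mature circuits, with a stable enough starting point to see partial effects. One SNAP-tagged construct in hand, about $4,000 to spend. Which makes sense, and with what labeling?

I'll go with dissociated cultures, which offer a stable baseline and isolated axons where partial effects are measurable. I'll transfect sparsely around day 7 with SNAP-CB1 and a cytosolic fill, then image at days 16 to 21. The tag must be extracellular, so I need to check the map before Friday.

- For labeling, I'll use impermeant SNAP-Surface Alexa Fluor 647 at 1 to 2 µM for 15 minutes.
- To measure surface loss, I'll give vehicle or 100 nM CP55,940 for 15, 60 or 180 minutes, then label cold and fix. Labeling first would leave internalized receptors glowing inside axons too thin to resolve them.
- Controls will be untransfected cells and agonist plus 1 µM AM251, with signal normalized to the fill across at least three cultures.

Roughly $1,200 should cover two dye colors, $600 the drugs and $1,000 transfection and culture, leaving $1,200. The second color lets me block existing receptors and measure new delivery, which can mask removal. Cannabinoids stick to plastic, so I'll dilute them with 0.1% fatty acid-free BSA.

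Next door's organotypics are better for confirming the result in organized circuits, using electroporation and two to three weeks in culture. Acute slices win only if adult tissue is essential, since they require in vivo expression and cutting may disturb the baseline.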